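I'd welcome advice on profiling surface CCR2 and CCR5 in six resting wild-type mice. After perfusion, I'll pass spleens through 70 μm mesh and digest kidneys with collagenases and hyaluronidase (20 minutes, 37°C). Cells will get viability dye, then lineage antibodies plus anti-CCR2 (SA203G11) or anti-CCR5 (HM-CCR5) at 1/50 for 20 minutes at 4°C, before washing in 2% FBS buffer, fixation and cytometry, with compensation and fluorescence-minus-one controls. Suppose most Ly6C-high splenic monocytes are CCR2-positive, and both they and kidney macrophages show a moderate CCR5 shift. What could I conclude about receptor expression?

I notice there is no Fc block, and fluorescence-minus-one controls omit the antibody, so they cannot reveal its unwanted binding. Could that binding rival the real signal? Assuming typical stocks, 1/50 gives roughly 4–10 µg/mL, or 30–70 nM, so antibody is in large excess. Monocytes and macrophages carry roughly tens of thousands of Fc receptors or more, whereas resting CCR5 may number a few thousand or fewer. A few percent occupancy, or some fluorochrome sticking, could therefore produce a moderate shift. Serum in the wash comes too late to block it.

I also wonder about receptor loss during kidney digestion. Twenty minutes at 37°C permits some cleavage or internalisation, which weakens comparisons with spleen but wouldn't create a positive signal.

I would accept CCR2 on most Ly6C-high monocytes if staining is clearly separated, since these cells are known to express it abundantly. I couldn't conclude that either population displays CCR5. Kidney macrophages may well do so, but background could explain the whole shift, particularly on the monocytes. I'd repeat with anti-CD16/32, serum blocking and titrated antibody, alongside identically processed Ccr5-knockout cells. A matched isotype helps, but only staining above the knockout would settle it.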